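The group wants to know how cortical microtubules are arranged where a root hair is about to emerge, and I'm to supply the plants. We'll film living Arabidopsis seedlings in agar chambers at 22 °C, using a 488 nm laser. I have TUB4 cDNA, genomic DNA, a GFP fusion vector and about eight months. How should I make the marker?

Anything I build from these will label the polymer by becoming part of it. That leaves me dependent on the cell's control of assembly, which needn't be the same throughout an organism. Where a tagged subunit is poorly accepted, it adds background and outlines very little.

Hair-forming cells are root cells, and the particular fact I need is that wild-type GFP-TUB4, although a good shoot marker, stays cytosolic in roots. Simply joining my materials together would use up the eight months and hide any pattern at the emergence site. Driving it harder with 35S would cost growth and survival.

I'll therefore alter the tubulin, replacing Thr166 with alanine. This gives strong labelling of root microtubules with no reported growth defects under the native promoter. Escape from phosphorylation is the probable reason, though unproven. I'll amplify about 1.5 kb upstream of the TUB4 start codon and use it to drive GFP followed by the full-length T166A cDNA. Then I'll screen about ten lines in the hair-forming cells themselves, keeping those with crisp filaments whose roots elongate and skew like untransformed controls.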